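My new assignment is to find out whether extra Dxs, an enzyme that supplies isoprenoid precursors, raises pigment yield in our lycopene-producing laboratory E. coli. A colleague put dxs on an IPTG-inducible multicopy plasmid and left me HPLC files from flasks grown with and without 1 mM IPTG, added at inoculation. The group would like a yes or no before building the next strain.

What does the flask without IPTG actually represent? Lac-type promoters leak, especially on multicopy plasmids, and Dxs can help in modest amounts while burdening cells in excess. My supposed negative control could be near the optimum. Dividing by it gives the induced effect over the leak's effect, which might fall below one even though extra Dxs is useful.

So I need the producer strain with an empty vector, my equivalent of wild type, grown under the same selection. Both strains will get 0, 0.01, 0.1 and 1 mM IPTG. I'll compare their lycopene per unit biomass at each concentration, paying particular attention to zero. Three independent runs will be my blocks, and I'll correct for the number of comparisons.

I'll also try adding IPTG in mid-exponential growth as well as at inoculation, since I can't assume the first timing chosen was best.

Finally, I'll plot yield against dxs transcript and repeat with a separate transformant. If the uninduced strain has more transcript than the control and the highest yield, basal expression may be all we need.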